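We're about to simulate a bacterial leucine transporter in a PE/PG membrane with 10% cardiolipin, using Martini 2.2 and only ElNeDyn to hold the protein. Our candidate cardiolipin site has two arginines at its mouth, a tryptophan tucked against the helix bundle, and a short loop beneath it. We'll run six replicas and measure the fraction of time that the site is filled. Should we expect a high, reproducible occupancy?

It may well be reproducible, but I can't predict that it will be high, or right. Your site's shape depends on something that the model's supports don't directly control. If such a part settles in a wrong position because of the model itself, it can do so in every repeat, and agreement will look like accuracy.

The network ties together backbone beads, leaving your tryptophan able to rotate. Related monoamine transporters have a tyrosine that can leave the core for the membrane in this model, substantially changing cholesterol occupancy with no warning from the backbone. Whether your tryptophan behaves similarly is unknown. If it gets in the way of the acyl chains, expect an underestimate, and perhaps a site wrongly discarded. If it gives them something extra to touch, you could get an overestimate.

So establish that the lining side chains match the atomistic structure before interpreting the number. In a pilot of a few microseconds, follow the distance from the tryptophan's outermost bead to a core backbone bead, and do likewise for its bulky neighbours. Leave alone any that stay put or also wander atomistically. Where a residue remains exposed against both experimental and atomistic evidence, reset it and restrain that distance through equilibration and all of production. Comparing restrained with unrestrained occupancy should then reveal the error's direction and size, while distant sites should barely change.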